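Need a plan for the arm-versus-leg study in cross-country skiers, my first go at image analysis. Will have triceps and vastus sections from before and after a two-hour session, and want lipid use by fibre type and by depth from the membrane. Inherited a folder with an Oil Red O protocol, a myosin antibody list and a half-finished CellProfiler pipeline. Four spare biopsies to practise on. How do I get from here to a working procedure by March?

I'd swap Oil Red O for BODIPY 493/503, co-stain for myosin and laminin, and image by confocal. Oil Red O can miss droplets and shift signal towards the fibre edge, so lipid use throughout a fibre can look purely peripheral, however consistent the staining. Keep it as a fallback for whole-fibre comparisons only, bearing in mind that its solvent can distort droplets and its broad fluorescence complicates multiplexing.

Spend the first month staining two spare biopsies. Cut 10 µm transverse sections and fix immediately in 4% methanol-free formaldehyde for 15 minutes, since air drying degrades droplets. Try BA-D5 for type I myosin, then BODIPY at 1 µg/mL for 30 minutes, keeping detergent minimal. If fixation spoils typing, use an adjacent unfixed section. Image within a day at 63×, with roughly 0.1 µm pixels and fixed settings.

Next, build the analysis, keeping whatever works in your CellProfiler pipeline. Outline fibres from laminin, using Cellpose if needed, and measure lipid area fraction, droplet size and density in 2 µm bands inward from the edge. Check against 20 hand-annotated fibres. BODIPY may have its own bias, so confirm key depth findings by electron microscopy if you can, which also better isolates droplets directly beneath the membrane.

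In January, run all four biopsies on three separate days to check that your error is well below the expected depletion, then lock the procedure in February. Aim for 30 to 50 fibres per type per biopsy, analysed blind, with skier as a random effect, and test the depth-by-time interaction before claiming regional use. Mount each skier's four samples on one slide so that staining differences cannot mimic lipid use.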